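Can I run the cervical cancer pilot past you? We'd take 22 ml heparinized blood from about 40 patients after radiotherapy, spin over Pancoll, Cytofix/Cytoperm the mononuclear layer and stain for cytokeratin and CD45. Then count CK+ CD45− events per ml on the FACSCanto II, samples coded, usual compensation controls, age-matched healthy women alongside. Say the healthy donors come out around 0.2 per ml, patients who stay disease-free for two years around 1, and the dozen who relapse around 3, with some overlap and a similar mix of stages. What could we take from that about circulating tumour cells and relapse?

The thing that stands out is that you're counting very rare events without seeing them. From 22 ml, your figures mean roughly 4 events in a healthy donor, 22 in a disease-free patient and 66 in one who relapses. Some will be debris or stray leukocytes, and some real cells will be lost on the gradient and in the washes.

To create your result, though, those errors would have to track future relapse. The samples are coded and processed alike, so gating and recovery have no obvious reason to favour that group, and random errors would tend to blur the difference. The healthy donors put ordinary background at about a fifteenth of the relapse level. Radiotherapy might add some non-tumour events, but both patient groups received it. Counting noise, roughly ±5 on 22 and ±8 on 66, could swap borderline individuals but is small beside a threefold group difference.

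So I'd take it as good pilot evidence that higher post-radiotherapy counts of CK+ CD45− cells, your putative circulating tumour cells, are associated with relapse within two years, and that stage mix doesn't readily explain it. That fits residual disease shedding cells, although it doesn't show that those cells seed the recurrence. With a dozen relapses and some overlap, report the effect with its confidence interval and use it to choose a cut-off for testing in a larger, independent cohort.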